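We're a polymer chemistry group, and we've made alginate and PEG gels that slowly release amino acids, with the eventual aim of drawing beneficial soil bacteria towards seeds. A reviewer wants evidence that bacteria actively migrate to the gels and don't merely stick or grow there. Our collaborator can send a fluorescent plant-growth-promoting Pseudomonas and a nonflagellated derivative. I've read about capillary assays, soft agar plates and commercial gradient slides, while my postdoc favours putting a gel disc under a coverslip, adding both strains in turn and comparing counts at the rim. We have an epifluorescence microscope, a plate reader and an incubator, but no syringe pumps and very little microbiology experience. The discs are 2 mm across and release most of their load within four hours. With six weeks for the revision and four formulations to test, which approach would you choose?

I'd use your postdoc's disc setup, but record a time-lapse of cells in the liquid beside the gel. Rim counts alone won't answer the reviewer, because flagella also help Pseudomonas stick. Non-swimmers may also leave an empty band beside a gel, probably because loading leaves a stagnant layer that only swimmers cross quickly, so wild type could outnumber them there without any attraction. A cloud of swimmers forming within 20 minutes, clear of any surface, is too quick for growth and can't be adhesion.

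Grow cells to an OD600 of about 0.4 at 28 to 30 °C. Spin gently, around 2,000 g for five minutes, and resuspend at OD 0.05 in 10 mM HEPES, pH 7, with 1 mM calcium chloride. The usual phosphate and EDTA buffer weakens calcium alginate. Avoid vortexing, which shears flagella, and check for swimming before every run.

Sandwich the disc between slide and coverslip with matching spacers, add cells and seal to stop drift. Image at mid-depth with a 10x or 20x objective every two minutes for 30 minutes. Count cells 50 to 300 µm from the rim of the gel itself, relative to wild type beside a blank gel at the same time point.

For each formulation, run wild type with loaded and blank gels, and the mutant with loaded gel. Three discs per condition on three days makes 108 chambers, about three weeks' work. Show the mutant separately rather than dividing by it. If it leaves a gap with your gels, try a blank disc, where a loading gap should also appear immediately. For your best formulation, also add the same amino acids at about 10 mM throughout the liquid. This masks the gradient, so losing the cloud points to chemotaxis.

Spend week one practising, ideally with your collaborator, on agarose discs containing 0.2% casamino acids. If those fail, check motility and try a younger culture. If only your gels fail, suspect the amino acid dose or leftover crosslinker.

Your fallback is a capillary assay using liquid the gels have soaked in, with 1 µl capillaries, 30 minutes' exposure and colony counts. It's quantitative, but takes more plating practice. I'd skip soft agar, which depends on growth, and gradient slides, which add cost and setup time.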